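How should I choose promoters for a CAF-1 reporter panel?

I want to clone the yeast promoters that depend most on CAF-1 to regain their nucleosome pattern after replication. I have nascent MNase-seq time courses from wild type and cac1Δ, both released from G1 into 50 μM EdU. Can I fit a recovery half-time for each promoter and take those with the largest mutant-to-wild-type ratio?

Best answer: Recollect the time courses before cloning. That EdU dose can provoke checkpoint activation and severely hinder replication in cac1Δ while sparing wild type, so your ranking could reflect label stress. Shifting the time axis cannot remove it.

Grow both strains in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, switch to light medium during G1 arrest, and release without EdU. Separate purified MNase fragments on CsCl, then rank promoters using replicated heavy-light DNA against unreplicated heavy-heavy DNA. The sensitivity is only qualitatively documented, so check your mutant's progression and checkpoint with and without EdU.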